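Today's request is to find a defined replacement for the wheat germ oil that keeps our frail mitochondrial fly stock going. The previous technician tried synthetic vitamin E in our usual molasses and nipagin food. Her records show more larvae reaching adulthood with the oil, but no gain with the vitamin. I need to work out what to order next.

I shouldn't order anything yet. Nipagin can damage mitochondria and might hide a purified supplement's benefit even where the oil works. That has been seen in only one mutant, but checking is cheap. I'll rear mutants and healthy flies on no supplement, vitamin and oil, each with and without nipagin, using unchanged doses in fresh replicate vials and noting mold. If the vitamin's advantage over its matched control grows without nipagin, it was being masked. Losses among healthy flies would suggest toxicity. I'll consider other formulations only if it still fails.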